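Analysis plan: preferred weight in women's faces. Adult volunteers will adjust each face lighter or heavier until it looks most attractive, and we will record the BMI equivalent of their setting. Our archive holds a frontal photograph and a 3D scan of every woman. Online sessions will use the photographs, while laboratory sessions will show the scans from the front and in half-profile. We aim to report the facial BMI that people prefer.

We will estimate a separate optimum for each format, since a pooled mean could suggest a slimming preference produced by photographs alone. Young men's faces tend to be set about one and a half BMI units heavier in two-view 3D, while changing raters matters little. That estimate rests on limited evidence and may not transfer to women. Laboratory volunteers will therefore adjust both formats in randomized blocks. We will average their individual 3D-minus-photograph differences to obtain our own offset, and test each format against the starting BMI.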